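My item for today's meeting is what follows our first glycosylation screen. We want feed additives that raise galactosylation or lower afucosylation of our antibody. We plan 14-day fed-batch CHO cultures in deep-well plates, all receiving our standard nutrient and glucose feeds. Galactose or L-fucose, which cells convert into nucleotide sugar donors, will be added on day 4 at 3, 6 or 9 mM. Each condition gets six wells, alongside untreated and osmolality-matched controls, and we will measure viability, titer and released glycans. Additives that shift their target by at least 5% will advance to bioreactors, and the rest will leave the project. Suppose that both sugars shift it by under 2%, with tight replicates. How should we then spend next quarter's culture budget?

Tight replicates would tell me that these additions really did very little under these conditions. Before dropping the sugars, though, I need to ask why two additives aimed at different glycan features would both fail.

Osmolality is an unconvincing explanation, since 9 mM adds little and has a matched control. Antibody made before day 4 would dilute the response, but it should be a small part of the harvest. Limited headroom could explain fucose, because I know CHO antibodies are usually heavily fucosylated already. The untreated glycan profiles will settle that at no cost. It would hardly explain galactose, as galactosylation usually has plenty of room to rise.

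A single dose might be consumed before most of the antibody is made. That remains possible, although CHO cells generally use these sugars slowly while glucose is plentiful. That draws my attention to the glucose feed. It is there as fuel, but it also occupies sugar transporters. From background knowledge, galactose shares GLUT carriers with glucose and is the poorer substrate, while standard feeding often keeps glucose in the tens of millimolar. Our feed could therefore suppress uptake across the whole dose range, equally in every replicate, and neither control would reveal it. The case is weaker for fucose, whose uptake may be less sensitive to glucose.

This matters because a bioreactor can hold glucose much lower than a bolus-fed plate. We could be discarding an additive that works in a process we can actually run. Competition is a plausible risk, and I cannot call it the established cause, since labs report mixed results on whether these sugars work better with less glucose, but it is cheap to test.

I will propose spending the first part of the budget on one small experiment crossing each sugar, and no additive, with standard versus low glucose, feeding often enough to avoid starvation. Each will be compared with its own glucose-matched control, and I will measure residual sugars so that we can replenish any that run out. Whatever reaches 5% gets bioreactor money under that feeding regime, and whatever still fails leaves the project.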